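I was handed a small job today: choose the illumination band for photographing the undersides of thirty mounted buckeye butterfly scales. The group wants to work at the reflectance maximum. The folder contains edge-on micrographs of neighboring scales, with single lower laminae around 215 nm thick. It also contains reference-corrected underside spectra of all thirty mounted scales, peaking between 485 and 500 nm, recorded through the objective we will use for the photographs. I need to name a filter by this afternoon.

I will recommend a filter passing roughly 480–505 nm, taken straight from the recorded peaks.

Does anything need adjusting first? The micrographs made me pause, because trouble arises when sectioned thickness is converted into color. With an ideal film of index 1.56, calculated peaks and troughs tend to fall 40–80 nm short of the measured ones, as though the lamina had another 20–25 nm of material. Neither tilt nor metal coating accounts for that. Labs do not all find the same shift, so if I had only sections, I would have to check it by pairing some with spectra.

But I have spectra of the very scales we are photographing, from the same side and through the same objective. No thickness or assumed index enters my choice. Whatever moves the peaks away from theory is already included in those readings, and adding 40–80 nm would simply push the illumination off the maximum.

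The micrographs can stay in the folder. I will confirm that our lamp covers the band and send the request.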